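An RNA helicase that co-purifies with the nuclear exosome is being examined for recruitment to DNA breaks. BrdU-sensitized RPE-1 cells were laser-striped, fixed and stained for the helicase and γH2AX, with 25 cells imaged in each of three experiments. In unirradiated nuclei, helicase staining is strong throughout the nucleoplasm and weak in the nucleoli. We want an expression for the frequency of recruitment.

Let N tracks carry γH2AX, of which R recruit the helicase. If M recruiting tracks are overlooked, we count V = R − M, so V/N underestimates R/N by M/N.

Dominant nucleoli increase M by outshining stripes and probably withholding protein. That is why EXOSC10 is first released with 40 nM actinomycin D for one hour.

This helicase is already nucleoplasmic, so that contribution to M is absent and no pretreatment is needed. Calculate the usual percentage, 100 × V/N, from the existing images for each experiment.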